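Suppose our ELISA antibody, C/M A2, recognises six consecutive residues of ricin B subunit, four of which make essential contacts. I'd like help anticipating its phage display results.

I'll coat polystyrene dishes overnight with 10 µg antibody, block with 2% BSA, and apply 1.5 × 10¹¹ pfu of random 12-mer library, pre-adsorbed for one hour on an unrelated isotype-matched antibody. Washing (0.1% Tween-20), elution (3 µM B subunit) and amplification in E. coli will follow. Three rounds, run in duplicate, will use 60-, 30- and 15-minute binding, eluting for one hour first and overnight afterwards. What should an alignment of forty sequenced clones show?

Let's first count the potential binders. A six-residue window fits into a 12-mer in seven positions, and four specified residues occur about once in 160,000 tries. Roughly one peptide in 20,000 should therefore carry the essential contacts, giving us several million input phage and, in a typical library, tens of thousands of distinct sequences.

Could phage that bind plastic, BSA or constant regions take over? The isotype-matched antibody removes many that recognise shared surfaces, although one pre-adsorption won't remove them all. Tween washing and competitive elution then favour those occupying the antigen-binding site. Overnight elution allows some background phage to detach, but they would need a large growth or retention advantage to overtake such plentiful true binders. A few stray clones are more likely.

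We should also ask whether the eluent does anything besides compete. The B subunit is a galactose-binding lectin, so it could attach to antibody glycans or bind sugar-mimicking peptides, and pre-adsorption would not cancel either effect. But 3 µM is 3 nmol per mL, against at most about 0.07 nmol of antibody, so the glycans cannot appreciably deplete it. Peptides that bind only the B subunit have nothing to hold them on the dish during washing, so they gain little enrichment.

We should expect most of the forty clones to share a short motif, with the four essential residues conserved in their native order and spacing, occasionally with conservative substitutions. The other two positions should vary more, perhaps with some preference for the native residues, and the flanks should be largely random. The motif will sit at different offsets within the 12-mers, some clones will be repeats, and a few will not align. Both selections should converge on the same consensus, which we can match to the B subunit sequence to locate the epitope.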